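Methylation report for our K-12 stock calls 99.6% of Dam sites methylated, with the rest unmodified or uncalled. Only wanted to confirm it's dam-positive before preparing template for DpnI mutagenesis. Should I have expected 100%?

No, 99.6% is what a normal dam-positive K-12 strain looks like, and you can go ahead with your template prep.

You wouldn't expect 100%, because methylation calling is imperfect and some sites have too little coverage to call. Newly replicated DNA is also briefly hemimethylated, and a few chromosomal sites stay unmethylated because bound proteins keep Dam away. None of this matters for DpnI, since a typical plasmid has many sites and will be cut repeatedly.

Use an ordinary miniprep from an overnight culture, with about 1 to 10 ng of template in a 50 µl PCR, or your kit's recommended amount. Afterwards, add 10 to 20 units of DpnI, mix well and incubate for an hour at 37°C. A no-polymerase reaction, digested and transformed alongside, will show your parental background. If that gives many colonies, use less template or digest for longer.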